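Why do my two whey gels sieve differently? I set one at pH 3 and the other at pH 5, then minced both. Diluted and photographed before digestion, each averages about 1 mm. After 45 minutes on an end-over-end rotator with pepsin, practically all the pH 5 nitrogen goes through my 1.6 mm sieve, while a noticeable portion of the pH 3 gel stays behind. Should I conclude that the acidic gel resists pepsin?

Not yet. Minced pH 3 whey gel is sticky and can form clumps that outlast tumbling. Your diluted, undigested samples show only the fragments, while the sieve meets whole clumps.

Pour a spare digest gently into a dish and photograph it immediately, adding nothing. With watershed off, size each clump as d = 2√(area/π). Then disperse it and photograph again. Objects above 1.6 mm that separate into smaller pieces point to clumping. This check is unvalidated, so pilot it against your pH 5 gel, and measure free amino groups before blaming pepsin.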